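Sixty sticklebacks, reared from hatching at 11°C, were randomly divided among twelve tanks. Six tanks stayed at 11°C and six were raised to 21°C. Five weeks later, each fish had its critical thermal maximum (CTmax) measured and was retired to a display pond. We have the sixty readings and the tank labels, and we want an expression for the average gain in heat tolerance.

Write a cold reading as μ + c·h + error and a warm reading as μ + Δ + error. Here Δ is the gain, h is 1 after earlier warm acclimation or testing and otherwise 0, and c is the tolerance retained from that history.

The expected difference is Δ − c·p, where p is the fraction of cold readings that follow warmth. Reusing fish in counterbalanced orders makes p = 1/2, leaving a bias of −c/2.

These sticklebacks were reared cold and tested once, so p = 0. Estimate Δ as the warm mean minus the cold mean, with an ordinary two-sample interval on tank means.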